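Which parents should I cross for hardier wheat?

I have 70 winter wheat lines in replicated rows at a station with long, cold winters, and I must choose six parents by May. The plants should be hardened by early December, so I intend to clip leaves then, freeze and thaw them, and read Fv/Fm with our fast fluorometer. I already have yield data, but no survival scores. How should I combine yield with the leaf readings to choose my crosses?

Move the clipping to late winter before you think about combining anything. December readings tend to track survival weakly, so you could discard your hardiest parents. Leaves that have endured weeks of natural frost predict it better, even when you take only intact ones. The reason is not established.

1. Around February, before growth resumes, collect about ten visibly undamaged leaves per line across your replicates. Bag them with ice to start freezing.
2. In darkness, cool them from 0 to −18 °C at 1.5 °C per hour. Hold for four hours, then warm to 2 °C at that same rate.
3. Dark-adapt for 30 minutes at room temperature. Under a saturating pulse, record Fo, F300 (300 µs), FJ (2 ms) and Fm.
4. Work out φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
5. Score trapping as TRo/CS = φPo × Fo and electron transport as ETo/CS = φPo × (1 − VJ) × Fo. Score reaction-center density as RC/CSo = φPo × (VJ/Mo) × Fo and RC/CSm = φPo × (VJ/Mo) × Fm. Higher means hardier, and these four are more dependable than Fv/Fm.
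6. Across line means from one date, correlate each score with dissipation, DIo/CS = Fo − TRo/CS. All four correlations should be negative, roughly −0.4 to −0.8. If signs are positive or mixed, collect again later.
7. If that passes, look for positive correlations, usually above 0.7, with ETo/RC = (Mo/VJ)(1 − VJ). Their absence warns of heavy field damage but does not disqualify the run.

Now shortlist the lines that score well on all four, and choose the best yielders among them. The two checks were devised in hindsight, so confirm your six parents by freezing whole plants and scoring regrowth.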